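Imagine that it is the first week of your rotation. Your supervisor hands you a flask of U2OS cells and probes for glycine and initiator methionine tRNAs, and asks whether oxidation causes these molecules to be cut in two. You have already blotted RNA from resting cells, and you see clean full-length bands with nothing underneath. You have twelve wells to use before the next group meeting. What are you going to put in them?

Put in 100 µM menadione for two hours. Three wells get that, three get vehicle, three get 5 mM N-acetylcysteine, the antioxidant we call NAC, and three get menadione with NAC. You are looking for strong 5′ halves that NAC prevents.

Why pass over arsenite, which everyone uses? You would get a band, from a percent or two of the tRNA, and you would announce that oxidation made it. But NAC leaves that band standing. And peroxide? You would see almost nothing and announce that oxidation is irrelevant.

Think of scissors and glue. The scissors are RNases such as angiogenin, held shut by RNH1. The glue is probably the ligase RTCB, which oxidation disables. Arsenite frees the scissors, peroxide spoils the glue, and menadione does both. To see whether RTCB has failed, reprobe for pieces of precursor tRNA-Tyr.

Now, not every lab gets this pattern, so treat those wells as your test of it. And since NAC can react with menadione itself, follow up with a non-thiol antioxidant.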